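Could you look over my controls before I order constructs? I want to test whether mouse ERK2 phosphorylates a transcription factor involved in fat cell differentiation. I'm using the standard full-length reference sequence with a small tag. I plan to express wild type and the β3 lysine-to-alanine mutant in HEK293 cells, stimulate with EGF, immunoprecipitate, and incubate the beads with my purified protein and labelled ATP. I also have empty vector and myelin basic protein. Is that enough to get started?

In conventional kinases, the β3 lysine positions ATP for transfer, and replacing it usually brings substrate labelling close to background. That expectation can fail in divergent enzymes, such as a DYRK with altered motifs or large core inserts, where several mutants need comparing. You have ordinary ERK2, so go ahead with your one mutant.

Stimulate and harvest the wild-type, mutant and empty-vector cultures together, using phosphatase inhibitors during lysis. Wash the beads identically and blot for the tag so that you can match kinase amounts. Confirm that wild type labels myelin basic protein, then use a time course on your transcription factor to choose an incubation within the linear range.

Run all three samples on the same gel and image below saturation. Subtract the empty-vector signal, compare mutant with wild type, and repeat with independent transfections. Expect the mutant to be near background. Clear labelling with wild type alone supports phosphorylation that depends on ERK2 activity, and you can move on to mapping the sites.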